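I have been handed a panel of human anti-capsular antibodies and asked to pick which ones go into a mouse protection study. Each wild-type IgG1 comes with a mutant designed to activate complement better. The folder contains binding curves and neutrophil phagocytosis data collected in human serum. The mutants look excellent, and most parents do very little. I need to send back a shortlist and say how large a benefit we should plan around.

Whose complement will these antibodies meet? It will be the mouse's, and nothing in this folder measures that. A parent that looks dead here could opsonize in mouse serum and protect, leaving me with a study sized for an exaggerated difference.

So I need serum from our strain in the screen itself. I can keep the human neutrophils, and 2.5% should be enough. I'll compare it with 2.5% IgG/IgM-depleted human serum, titrating each pair twofold from about 8 µg/mL. Both sera get no-antibody and irrelevant-IgG1 wells, and each gets its own heated control (56°C, 30 minutes) for every candidate, so I can tell whether complement is responsible.

I'll leave the fluorescence unnormalized and divide parent concentration by mutant concentration at equal uptake within each serum. The mouse curves will guide my shortlist, and the human curves will indicate clinical promise.

Support for this comes from just one antibody family, so I can't convert my ratio into a dose. I'll ask for parent groups at the mutant's dose and about threefold higher, with bacteremia and survival as endpoints.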